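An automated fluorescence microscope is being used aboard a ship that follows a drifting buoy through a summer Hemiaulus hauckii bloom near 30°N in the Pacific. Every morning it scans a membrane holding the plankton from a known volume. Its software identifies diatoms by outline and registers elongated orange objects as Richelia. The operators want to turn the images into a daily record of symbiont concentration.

The standard calculation divides orange objects by volume filtered, which fails if the symbionts produce no orange image. In this host and region, they can emit only red, so their light is assigned to chloroplasts, while the membrane obscures their form. Scanning more fields cannot remove that bias.

Consider what reaches the membrane. A volume V contains N hosts. A fraction p carries Richelia, with an average of h heterocysts per carrier. There are thus Nph heterocysts, and their concentration is C = (N/V) × p × h.

The scanner supplies N/V, but may report p near zero when it is really near one. Both p and h must therefore come from another preparation. Each day, net living chains gently, count cells on a glass slide, and squeeze them under the coverslip until the contents spread. Viewing fluorescence with red emission included, score every trichome bearing a terminal heterocyst. Insert the resulting ratios into the equation, assuming they hold at the sampled depth.

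Whether different optics or membranes would solve the problem is unknown, so check any new scanner configuration against crushed cells.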